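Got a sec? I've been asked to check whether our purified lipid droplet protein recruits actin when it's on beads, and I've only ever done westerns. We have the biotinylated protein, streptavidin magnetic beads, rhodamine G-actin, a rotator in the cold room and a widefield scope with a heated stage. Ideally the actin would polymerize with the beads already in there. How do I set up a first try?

Coat the beads in the cold, then polymerize the actin around them on a slide. Rotate 10 µl of washed beads with about 5 µg of protein for an hour, wash three times, and block with 1 mg/ml BSA. Prepare biotin-blocked beads as your control, plus biotinylated BSA beads if available.

You'll want about 10% labeled actin, so get some unlabeled actin if yours is heavily labeled. Keep it on ice for an hour in G-buffer (5 mM Tris pH 8, 0.2 mM CaCl2, 0.2 mM ATP, 0.5 mM DTT), then remove aggregates, ideally at 100,000 g for 30 minutes.

Mix a sparse suspension of beads with 2 µM actin and 1 mg/ml BSA. Start polymerization by bringing it to 50 mM KCl, 2 mM MgCl2, 1 mM EGTA, 1 mM ATP and 10 mM imidazole pH 7. Immediately load a BSA-blocked chamber made from a slide, double-sided tape and a coverslip. Seal it and image at 25°C after 5, 15 and 30 minutes.

Look for rims or clouds brighter than on control beads at identical exposure. Image beads without actin too, because magnetic beads autofluoresce. If haze hides everything, add phalloidin and wash gently on the magnet. If you get a signal, repeat with preformed filaments to test whether the protein can simply capture them.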